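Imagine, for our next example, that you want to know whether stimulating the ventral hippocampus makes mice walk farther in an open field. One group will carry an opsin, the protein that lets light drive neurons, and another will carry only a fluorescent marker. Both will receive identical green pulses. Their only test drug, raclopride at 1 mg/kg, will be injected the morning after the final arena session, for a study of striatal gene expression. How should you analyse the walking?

Ordinarily we compare against undrugged, opsin-free mice, and that comparison falls short when the opsin animals are tested on a drug. Give mice 1 mg/kg of the dopamine D2 blocker raclopride an hour beforehand, and their open-field locomotion increases during green pulses to the ventral hippocampus, even without an opsin. Undrugged controls lack that increase, so you could wrongly credit it to your stimulation.

Now look at our calendar. The injection comes the morning after the last recording. Every step we analyse will be taken by a mouse that has never had raclopride, and we are making no claim about stimulation surviving receptor blockade. Our marker-only animals are already in the same state as our opsin animals, which makes them the right controls.

So take each mouse's distance per minute during the light and subtract its distance per minute at baseline. Average those changes within each group. Subtract the marker group's average from the opsin group's, and put a confidence interval around the difference. If that interval lies above zero, conclude that stimulation increases walking.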